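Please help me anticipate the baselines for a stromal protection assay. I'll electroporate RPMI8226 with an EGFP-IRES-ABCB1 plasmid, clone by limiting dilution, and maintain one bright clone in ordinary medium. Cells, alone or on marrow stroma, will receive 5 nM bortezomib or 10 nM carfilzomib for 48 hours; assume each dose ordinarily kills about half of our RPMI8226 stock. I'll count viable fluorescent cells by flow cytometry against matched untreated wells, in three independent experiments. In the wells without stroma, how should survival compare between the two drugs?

Your doses are matched on the parental stock, but the clone will carry more than a fluorescent label. ABCB1 encodes the efflux pump P-glycoprotein, and because it shares a transcript with EGFP, choosing a bright clone also selects for high pump expression. Carfilzomib is a good P-glycoprotein substrate, whereas bortezomib is affected much less. Carfilzomib's irreversible binding does not get around this, because the pump reduces how much drug reaches the proteasome. At a dose that normally kills only half the cells, even a severalfold shift in sensitivity would remove most of the killing, and strong expression could readily provide that.

Expression might decline in ordinary medium without selection, but I would not count on that to restore sensitivity. Silencing would generally remove EGFP along with the pump, so the fluorescent cells you count are the ones most likely to remain resistant.

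Without stroma, I would therefore expect clearly higher survival with carfilzomib. As rough estimates, it could be 80–100% of untreated, against about 50% or somewhat more with bortezomib. That would leave almost no room to detect stromal protection from carfilzomib. The best fix is to use an EGFP-only line, preferably a sorted pool, and confirm both doses on it. If you need this construct, run dose curves on the clone and choose new doses that give equal killing. Adding a P-glycoprotein inhibitor such as tariquidar should shift carfilzomib sensitivity back towards that of the parental stock and confirm the cause.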